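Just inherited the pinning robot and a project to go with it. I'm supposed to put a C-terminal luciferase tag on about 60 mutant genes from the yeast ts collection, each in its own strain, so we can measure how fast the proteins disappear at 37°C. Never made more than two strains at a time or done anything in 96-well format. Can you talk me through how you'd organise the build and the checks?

I'd take eight strains through to the assay first, then build the rest on one plate. Use NanoLuc, since firefly luciferase is itself unstable at 37°C. Tags can cripple ts proteins, so expect some failures. Retry those with the much smaller HiBiT, though a weakened protein may not tolerate even a short tag. If one keeps failing, tag the ts allele in a heterozygous diploid and dissect to see whether the fusion is lethal.

- Order primers in matching plates, with 50 to 60 bases of homology. Use nourseothricin or hygromycin selection, as the collection usually carries kanMX. Flag mutations near the stop codon, which tagging can repair.
- Transform by lithium acetate/PEG in deep-well blocks, leaving asymmetric blanks for orientation. Grow at 23 to 25°C, test a shortened heat shock in the pilot, and recover for at least four hours before selection.
- Plate individually, streak three clones per gene, then array and freeze them in 15% glycerol.
- Check both junctions and loss of the untagged locus by PCR, then sequence the mutation and fusion.
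- Pin beside the parents at 25, 30, 34 and 37°C, keeping two clones that match. Practise with spare plates first, and pin from dilute suspensions because heavy inocula hide defects.

For the assay, add 100 µg/ml cycloheximide to log-phase cells and compare 25 and 37°C over two hours, using a thermocycler for fast shifts and a lytic readout. Confirm key hits against tagged wild-type alleles and by western, because released luciferase can keep glowing.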